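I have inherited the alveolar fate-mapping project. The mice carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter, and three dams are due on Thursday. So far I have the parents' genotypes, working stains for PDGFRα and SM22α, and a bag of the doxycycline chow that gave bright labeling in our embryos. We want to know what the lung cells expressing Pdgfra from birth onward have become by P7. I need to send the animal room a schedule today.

Newborns do not eat chow, so any label induced by the dam's food depends on drug passing through milk, which probably delivers too little. I could miss much of the lineage and underrate its contribution. Injecting the dam would rely on milk too.

I will therefore dose the pups themselves. The dams stay on ordinary food until delivery, to avoid capturing embryonic lineages. At P0, I will weigh each pup and inject doxycycline once, intraperitoneally, at 100 mg/kg. With 10 mg/mL in sterile saline, a 1.4 g pup gets 14 µL. I will use a 30-gauge needle and watch for leakage. The dams then get 625 mg/kg doxycycline chow from P0 to P7, so the label will represent that whole week.

The advantage over chow alone rests on one laboratory's unquantified account, so I will check my first litter by counting the fraction of PDGFRα-positive cells with tdTomato. Undosed pups of the same genotype should have only rare red cells. I will score SM22α among labeled cells separately, because that measures fate and cannot establish coverage.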